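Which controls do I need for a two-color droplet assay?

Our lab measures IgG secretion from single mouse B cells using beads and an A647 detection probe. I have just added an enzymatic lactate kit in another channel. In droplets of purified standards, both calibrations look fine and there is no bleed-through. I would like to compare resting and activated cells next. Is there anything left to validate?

Yes, you need live-cell validation. Together with the kit, a sizable and variable share of B cells can wipe out A647 signal across their droplets. Standards miss this, and bead ratios can mask it.

Prepare four runs, including your most activated cells:

1. Encapsulate cells with beads and probe alone.
2. Encapsulate them with everything.
3. Repeat that with about 10 mM N-acetylcysteine, given for 30 minutes beforehand and in the droplets. This is only diagnostic, as it may alter cells and lactate chemistry.
4. Encapsulate the full mix plus lactate, without cells, to test the reaction alone.

Image every ten minutes throughout. Score each droplet's total A647 as 100 × (initial − later minimum) / initial. Your cutoff is the median plus three standard deviations for occupied droplets in run 1. Check droplets above it for tracking or stitching errors, and confirm that run 3 returns their frequency to baseline.

Give that frequency per condition, listing those cells' IgG as unmeasurable. Excluding them enriches low lactate producers, so if they are numerous, compare resting and activated IgG using run 1.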